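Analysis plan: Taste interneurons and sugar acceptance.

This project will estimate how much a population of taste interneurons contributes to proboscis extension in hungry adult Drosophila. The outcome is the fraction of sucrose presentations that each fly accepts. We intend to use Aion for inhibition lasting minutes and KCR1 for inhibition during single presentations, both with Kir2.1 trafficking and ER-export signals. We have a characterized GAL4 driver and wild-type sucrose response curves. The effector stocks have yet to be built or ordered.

The lit versus unlit comparison will be interpreted only after a line shows normal unlit behavior. Strong opsin expression can lower acceptance by itself while leaving a significant light effect, causing us to underestimate the neurons' contribution.

1. We will match the vector to the protein. Aion will go into 5xUAS pUAST-attB at attP2, because 20xUAS with these signals can impair the baseline. KCR1 will come from validated 20xUAS lines, since it is untested at 5xUAS. We will not depend on mammalian soma-targeting motifs for extra potency.

2. Our first analysis will compare retinal-fed experimental flies that have received no activating light with identically fed driver-only and effector-only flies. We will report differences with confidence intervals, treating the fly as the replicate.

3. If the baseline is abnormal, we will exclude stray light during rearing, mounting and testing, because slow channels integrate it over minutes. Aion flies will receive 595 nm closing light before retesting. A persistent deficit will require lower expression before we continue.

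4. Qualifying lines will be scored before, during and after inhibition. Aion will initially be opened with about 5 seconds of 460 nm light at 8 mW/cm² and closed at 595 nm. KCR1 will be activated with green light. Controls will receive identical illumination.

5. The effect will equal the fall in acceptance in experimental flies minus the fall in controls. We will benchmark it against GtACR1 under the same driver, since incomplete silencing also shrinks the estimate.

6. We will retain the lowest tested expression giving a normal baseline, adequate inhibition and recovery. UAS copy number will rise only if inhibition remains weak despite sufficient retinal and light. Any replacement will use the same landing site and repeat step 2.

Evidence for Aion at 5xUAS is limited to one larval cell type. These checks will establish whether it suits adult taste neurons.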